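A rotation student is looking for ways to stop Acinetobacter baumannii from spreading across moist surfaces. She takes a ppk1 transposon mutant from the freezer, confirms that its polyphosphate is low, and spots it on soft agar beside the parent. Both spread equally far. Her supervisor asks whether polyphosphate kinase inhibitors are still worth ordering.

The usual approach is to reject a target once its product falls and the behavior persists, but that tests only one copy of the enzyme.

**What might her mutant conceal?**
This species carries two PPK1s. PPK1B loss depletes polyphosphate without impairing motility, while PPK1A loss impairs motility with little change in polyphosphate. She should search her genome by protein similarity, note PPK2 too, and identify her disrupted gene.

**Which strains should she compare?**
She needs the parent and each paralog's mutant, especially any with normal polyphosphate, all as opaque variants at matched passage. If every single mutant spreads normally, she needs a combined mutant. Labs have had mixed results, so she must verify the roles in her strain.

**How can she identify the inhibitor's relevant target?**
She should apply vehicle or gallein, verified against each isoform, at a dose that spares growth. She then fits spread = genotype + treatment + genotype × treatment by ANOVA, with Tukey comparisons. The relevant mutant mimics the treated parent and shrinks no further, although further shrinkage would be measurable. Complementation confirms the assignment.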